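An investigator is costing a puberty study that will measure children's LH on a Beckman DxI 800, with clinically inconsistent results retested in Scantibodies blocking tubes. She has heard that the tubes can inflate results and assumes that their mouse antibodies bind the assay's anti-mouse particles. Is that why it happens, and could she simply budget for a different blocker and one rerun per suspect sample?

The inflation is real. Around a quarter of clinically discordant pediatric sera read at least twice as high on this assay after treatment, and a few read ten to forty times as high, while hardly shifting on the Roche Cobas e601.

Her explanation is plausible but remains a hypothesis. Mouse antibodies in the blocker could generate signal with the goat anti-mouse complexes on the particles. It could also be that a constituent of certain sera combines with the blocker whatever the coating. Changing products therefore cannot be counted on to solve the problem.

For each suspect serum, cost one tube and four measurements: untreated and treated aliquots on the DxI and on a differently designed platform. Include shipping and sufficient serum. Judge each child separately, allowing for the routine method offset, and discard blocked values that rise far above the comparison readings.

Any substitute blocker would first need testing on 12 to 15 low-concentration sera, with one hour in blocker against one hour in plain tubes, and later rises would still need outside confirmation. She should fund the four-measurement retest.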